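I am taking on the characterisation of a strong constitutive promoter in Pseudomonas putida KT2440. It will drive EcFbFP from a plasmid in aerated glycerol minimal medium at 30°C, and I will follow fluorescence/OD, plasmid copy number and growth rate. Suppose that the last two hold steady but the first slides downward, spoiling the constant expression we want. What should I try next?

Plasmid loss is the usual suspect, but steady copy number would dispose of it. What remains is that I am estimating a flow from the size of a pool, and pools shrink through extra outflow as readily as through reduced inflow. Cytochrome c spilling from mitochondria can look scarce in the cytosol of brain immune cells, probably because they ship it out in vesicles.

My pool is fluorescent reporter, and losing it could make me abandon a sound promoter. In E. coli, strongly expressed EcFbFP and PpFbFP can decline in minimal medium, especially glycerol, despite constant promoter activity. Degradation explains some of this, while flavin shortage remains a possibility. In Pseudomonas, I can only suspect the same.

Before changing promoters, I will try iLOV beside YFP or GFP, keeping the vector, host, medium and aeration identical. If EcFbFP is at fault, the benchmark should stay level, and I will adopt iLOV if it matches. Only a decline in the benchmark too would send me back to the promoter.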